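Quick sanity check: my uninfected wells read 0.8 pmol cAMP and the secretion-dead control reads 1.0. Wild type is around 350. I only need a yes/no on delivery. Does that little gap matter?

No, that gap doesn't matter, and your answer on delivery is a clear yes. Readings of 0.8 and 1.0 pmol are both background, and a difference of 0.2 is ordinary variation between wells, especially near the bottom of a cAMP standard curve. Wild type is about 350 times your secretion-dead control, which is the comparison that counts.

For the write-up, plot all three values on a log axis without subtracting background, ideally from three independent infections. If you haven't already, include an anti-CyaA blot showing that the secretion-dead strain makes the fusion. There is nothing here to troubleshoot.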